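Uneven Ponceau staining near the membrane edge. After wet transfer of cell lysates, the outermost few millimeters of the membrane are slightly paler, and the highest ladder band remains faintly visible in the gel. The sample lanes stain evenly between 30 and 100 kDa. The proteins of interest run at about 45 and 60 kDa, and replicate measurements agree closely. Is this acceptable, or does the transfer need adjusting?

This is acceptable, and I wouldn't change the transfer. Your 45 and 60 kDa proteins sit well inside the evenly stained range, and the close agreement between replicates supports going ahead with quantification.

A trace of the highest ladder band commonly stays behind because large proteins leave the gel more slowly. Transferring longer or harder to clear it would gain you nothing at these sizes and could drive smaller proteins through the membrane. A slightly pale rim is also common, usually from lighter contact at the edge of the sandwich or uneven rinsing of the stain, and it is harmless when it lies outside the bands you measure.

Image the Ponceau before blocking, while the background is clean and the membrane is still damp. If you normalize to total protein, use the same 30 to 100 kDa window in every lane, subtract local background, and keep the antibody signals below saturation. Putting ladder or sample buffer in the outermost wells is an easy way to keep samples clear of the rim.

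I would revisit the method only if the pale area spread into sample lanes or you began studying much larger proteins. For the former, replace flattened sponges, cut the membrane and filter paper slightly larger than the gel, and roll right to the edges. For targets above roughly 150 kDa, use a lower percentage gel and transfer overnight at about 30 V in the cold, with methanol reduced to 10%. For these blots, carry on with blocking and probing as usual.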